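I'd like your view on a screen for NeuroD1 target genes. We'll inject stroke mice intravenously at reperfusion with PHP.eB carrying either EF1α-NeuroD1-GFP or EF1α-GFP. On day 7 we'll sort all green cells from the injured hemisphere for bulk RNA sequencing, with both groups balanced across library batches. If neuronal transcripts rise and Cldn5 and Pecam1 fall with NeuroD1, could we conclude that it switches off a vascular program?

Batch effects would be most reviewers' first thought, but your balanced libraries deal with those. Look instead at how cells qualify for the comparison: each vector selects its own sample. When changing a payload changes who carries the label, two identically gated pools can hold different kinds of cell.

Under your conditions, expect the control pool to draw on a labeled population that is about half endothelial, and the NeuroD1 pool on one that is mostly neuronal and around 1% endothelial. Those figures are provisional and the reason is unknown. Still, composition alone could give your whole result, and you would list genes as repressed even if no cell had turned them down.

You therefore couldn't draw that conclusion. A GFP-only vector doesn't tell you which cells express the NeuroD1 vector, despite the shared capsid and promoter. Map each in stroke mice first, at your dose and timing, staining GFP with CD31, NeuN and NeuroD1, and confirm yields by cytometry. For the vascular question, sort CD31-positive cells from both groups regardless of GFP and compare those. Assay them for NeuroD1 RNA and vector genomes too, since endothelium can contain the transcript while showing little green.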